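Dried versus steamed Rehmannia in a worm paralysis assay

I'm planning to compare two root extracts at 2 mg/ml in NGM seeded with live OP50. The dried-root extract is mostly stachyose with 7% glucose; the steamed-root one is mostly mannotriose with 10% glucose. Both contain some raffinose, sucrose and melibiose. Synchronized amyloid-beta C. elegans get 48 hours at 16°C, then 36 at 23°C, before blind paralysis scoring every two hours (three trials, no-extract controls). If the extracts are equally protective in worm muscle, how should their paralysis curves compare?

The main question is whether the different sugars could shift paralysis independently of any protection in muscle. Glucose can alter worm lifespan and proteotoxicity, but your plates will contain only 0.14 versus 0.20 mg/ml from the extracts, or about 0.8 versus 1.1 mM. The familiar dietary glucose effects are usually produced with tens of millimolar or more. A gap of roughly 0.3 mM, which the live lawn will reduce further, is very unlikely to separate the curves.

The oligosaccharides are more plentiful, and OP50 could use them unequally, changing the food supply or acidifying the agar. Laboratory E. coli generally makes poor use of stachyose, while its use of mannotriose is less certain. However, the entire extract is only 0.2% of the medium, the lawn grows aerobically with peptone available, and NGM contains about 25 mM phosphate buffer. To matter, mannotriose would have to be consumed extensively and alter the lawn enough to change worm development or transgene induction. With both groups well fed, I would expect any such effect to be small. Checking that the lawns look similar and that the larvae are at the same stage at the temperature shift is enough to notice an exception.

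Osmotic stress can also affect protein aggregation, and a trisaccharide supplies more molecules per milligram than a tetrasaccharide. Even so, each extract adds only roughly 4 to 6 mOsm to a medium already well above 100 mOsm, and the difference between them is smaller still. That is far too little to provoke a meaningful stress response.

If the extracts are equally protective in muscle, their paralysis curves should essentially overlap, with similar median paralysis times and a similar delay relative to the no-extract controls. A reproducible separation larger than your two-hour scoring interval would reasonably indicate different protective activity at 2 mg/ml.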